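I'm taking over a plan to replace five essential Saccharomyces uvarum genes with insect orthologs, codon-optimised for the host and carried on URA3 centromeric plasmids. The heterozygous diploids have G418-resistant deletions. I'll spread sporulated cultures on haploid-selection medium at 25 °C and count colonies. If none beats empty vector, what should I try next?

Codon usage is what everyone would blame, but these genes are already optimised.

Before blaming the genes at all, I should ask what a crowd of selected colonies can reveal. When some arise without any rescue, a handful of real but sickly ones hardly changes the picture. An insect protein doing half the job might give just such a plate, and I'd abandon a usable replacement.

I know that Magic Marker plating in S. cerevisiae can pass over about a third of real complementation, partial rescue and native genes included. Background probably explains some of it. That hasn't held in every lab, and for S. uvarum I can only suspect it until I check.

My next move would therefore be tetrads for all five, with vector and native controls. I'll lay out twenty each on nonselective agar, adding more until about fifteen wild-type spores have the plasmid, and leave them a week. I won't insist on four survivors, since the plasmid misses some spores. Small or third colonies will count as rescue if they keep turning up with G418 resistance, growth without uracil and no growth on 5-FOA.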